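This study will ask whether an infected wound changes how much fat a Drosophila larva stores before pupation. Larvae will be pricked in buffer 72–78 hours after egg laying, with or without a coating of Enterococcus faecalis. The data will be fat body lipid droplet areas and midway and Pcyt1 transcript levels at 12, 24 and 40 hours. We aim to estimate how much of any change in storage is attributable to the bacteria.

The tissue being measured is one that can escape through the wound. Early third instars punctured in PBS can expel fat body and gut, so buffer wounding risks both lost replicates and physical tissue loss being read as depleted stores.

The wounding medium will therefore be fixed before data collection. Mineral oil, which may prevent extrusion, will be the first alternative tried, with bacteria applied beforehand. One operator will alternate oil and PBS for about 30 larvae each, matching needle, site and ice hold, and will record extrusions and next-day survivors with clots.

Analysis will exclude larvae with extruded tissue and wounded larvae lacking a melanized clot. Every time point will include unwounded and sterile injury groups. The bacterial contribution will be estimated as septic minus sterile injury, because wounding alone lowers midway and raises Pcyt1 for roughly a day.

The study will proceed in oil if oil leaves clearly more intact survivors, and in PBS if both perform well. If both perform poorly, collection will wait until needle depth and handling have been corrected.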